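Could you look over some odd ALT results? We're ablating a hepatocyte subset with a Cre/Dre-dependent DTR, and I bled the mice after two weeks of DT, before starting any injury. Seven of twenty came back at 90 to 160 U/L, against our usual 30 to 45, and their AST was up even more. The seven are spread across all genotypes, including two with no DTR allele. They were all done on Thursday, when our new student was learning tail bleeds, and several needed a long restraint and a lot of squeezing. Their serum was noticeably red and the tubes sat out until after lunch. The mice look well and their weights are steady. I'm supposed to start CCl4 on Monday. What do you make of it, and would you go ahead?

This looks like a sampling artefact, and I'd plan to go ahead, provided a clean repeat bleed is normal. All seven share a difficult collection, and two have no DTR, so ablation can't explain the pattern.

- Haemolysis and muscle injury are much the likeliest causes, probably together. Red cells and muscle both release more AST than ALT, and haemoglobin can interfere with the assay. Leaving serum on the clot for hours adds to the problem.
- Mild, real liver enzyme release from firm restraint around the body is also possible, and should settle within a few days.
- DT toxicity is a distant third, since it wouldn't pick out one day's bleeds, though it would matter if Thursday's mice also shared a DT preparation.

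Have an experienced person rebleed the seven, plus three or four previously normal mice, as late as you can while still getting results before dosing. Monday morning is ideal if you have a same-day assay. Use a free-flowing saphenous sample, staying within your cumulative blood volume limit. Let it clot for 30 minutes, spin at about 2,000 g for ten minutes, and separate and chill the serum promptly. Measure ALT and AST, adding CK if volume allows, since high CK points to muscle. Rerunning the red serum won't settle anything.

If ALT is back around 30 to 45, start CCl4. If it is falling but still high, or you can't get results in time, delay the whole cohort a few days, since a short wait costs less than a doubtful baseline. If it stays high in clean serum, hold off, check the DT lot and dose calculations, and look at liver histology from an affected mouse, ideally a DTR-negative one.

Flag Thursday's values as haemolysed, keep the mice in the study, and spread them across treatment groups. For the student, a few minutes of warming the mouse before a tail bleed removes most of the need to squeeze.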